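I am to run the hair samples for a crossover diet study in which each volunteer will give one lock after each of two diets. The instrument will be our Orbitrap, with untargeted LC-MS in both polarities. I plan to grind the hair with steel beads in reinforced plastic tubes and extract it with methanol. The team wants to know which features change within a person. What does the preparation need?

My first thought is to pipette methanol onto the ground hair where it lies, since that loses nothing. But extracting in the milling tube adds contamination, and the Orbitrap will record it along with everything else. Pairing the samples won't rescue me either. A higher blank makes the filter discard real metabolites that overlap with contaminants, so they would be gone before I compared the diets.

The powder therefore has to leave that tube while it is still dry. I'll vacuum-dry the washed hair to constant mass, mill it, and tip the powder into a clean, tared tube, keeping the beads out. Whatever clings to the wall stays there, with no scraping or rinsing. I'll weigh the powder and only then add methanol.

Some background may remain, so my blanks will go through milling and a mock transfer, and I'll drop features below three times their blank intensity. Two locks from one person won't yield equal amounts of powder, so I'll divide each intensity by its transferred mass and calculate the within-person differences from those values.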